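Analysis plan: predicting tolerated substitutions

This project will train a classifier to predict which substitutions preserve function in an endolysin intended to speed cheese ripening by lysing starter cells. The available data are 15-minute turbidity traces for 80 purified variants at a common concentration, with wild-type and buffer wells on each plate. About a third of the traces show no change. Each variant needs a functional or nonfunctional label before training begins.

Remeasure the variants for a minimum of three hours before assigning labels, and model delay and speed as separate outcomes. A variant can remain quiet beyond the first hour yet eventually kill about as thoroughly as wild type. Labels drawn from 15 minutes could therefore teach the classifier that tolerated substitutions destroy function.

We will keep concentrations matched, prolong unfinished runs and correct for turbidity loss in buffer wells. Completed traces will be fitted to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], in which A1 and A2 denote the high and low plateaus, t0 the midpoint and τ the width. The outcomes will be lag, t0 − 2τ, and peak rate, (A1 − A2)/(4τ). Immediate declines will receive a directly measured steepest slope and an unresolved lag.

Only persistently flat traces will receive negative labels, qualified by dose and duration. Because the three-hour minimum is not well established across enzymes, we will follow some negatives longer and compare their viable counts with untreated cells at one and three hours.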